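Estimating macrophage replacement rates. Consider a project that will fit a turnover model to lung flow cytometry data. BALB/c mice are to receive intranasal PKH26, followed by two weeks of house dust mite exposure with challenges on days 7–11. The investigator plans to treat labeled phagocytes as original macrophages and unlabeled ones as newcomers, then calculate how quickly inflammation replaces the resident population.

A fitted rate depends on which cells enter the calculation. During the challenges, cells gated as CD11b-positive dendritic cells become transiently dye-positive. Counting them as original macrophages distorts the curve. Monocytes, eosinophils and neutrophils remain essentially negative, so checking them, or sampling only at the two ends, gives no warning.

First, measure each compartment at an early harvest. With 75 µl of 13 µM dye given 18 hours before allergen, about four fifths of both alveolar and interstitial macrophages start positive. Roughly a fifth are thus unlabeled before any replacement occurs.

Second, harvest on day 8, when macrophage numbers surge, and on day 11 or 12. These dates are reasoned choices and need not coincide with peak labeling. Include dye plus allergen, dye plus time-matched saline, and allergen without dye. Three or four mice per group provide an initial screen, though a weak signal may escape it and one negative day is inconclusive.

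Third, gate dendritic cells, monocytes, granulocytes and both macrophage compartments with the dye channel hidden. Because dendritic cells and interstitial macrophages share CD11c, CD11b and MHCII, use low CD68 for the former and high CD68 for the latter. Set positivity from the dye-free mice.

Fourth, measure the dendritic cell signal. If it is present, try stricter gates using CD64 and MerTK, and confirm that the macrophage curves hold. Disappearance under stricter gating points to macrophage spillover, while a signal in undyed mice points to autofluorescence.

Finally, divide each compartment's labeled fraction by its own baseline fraction, and report labeled counts too. The alveolar fraction holds while the interstitial fraction falls, so a pooled curve hides the change. Converting that fall into replacement assumes that dye dilution contributes little, which these data do not establish. Fit the compartments separately, without dendritic cells, and report the result as a rate of decline in labeled fraction.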